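A bacterial mutant that kills insects as quickly as its parent is easily mistaken for an unimpaired one. With a highly lethal species, even a tiny injection can conceal mild weakening, probably because the mutant still overwhelms the host. The difference can emerge at a dose that a few animals survive.

Sea urchin embryos invite a similar error. Blocking production of the regulator β-catenin shortly after fertilization leaves skeleton-forming genes active, although they depend on it, because the first brief burst suffices. Blocking before fertilization silences them. In each case, an outcome stops reporting its input once that input is ample.

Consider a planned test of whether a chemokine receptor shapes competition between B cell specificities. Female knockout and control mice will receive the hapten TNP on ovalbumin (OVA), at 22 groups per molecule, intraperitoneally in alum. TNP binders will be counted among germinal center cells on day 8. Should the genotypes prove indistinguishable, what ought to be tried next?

Hapten density corresponds to the ample inoculum or protein burst, and hapten dominance to the outcome that can go no further. If TNP binders have already excluded their rivals, any extra advantage in the knockout will be invisible, and the receptor will seem irrelevant. The quantity to reduce here, however, is haptens per carrier, which sets avidity.

With the related hapten NP, about 17 or more groups per OVA can hide a competition phenotype, and mixed chimeras given dense conjugates can miss it too. TNP may behave likewise, so the next experiment is a density series in wild-type mice. Start near 3 and 9 groups per OVA, remembering that these values come from NP. Stain for both hapten and OVA binders, and select two conjugates with opposite leaders and measurable runners-up. Then compare the dominant-to-subdominant ratio between genotypes under each. Loss of a restraint on dominance should favor OVA with one conjugate and TNP with the other.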